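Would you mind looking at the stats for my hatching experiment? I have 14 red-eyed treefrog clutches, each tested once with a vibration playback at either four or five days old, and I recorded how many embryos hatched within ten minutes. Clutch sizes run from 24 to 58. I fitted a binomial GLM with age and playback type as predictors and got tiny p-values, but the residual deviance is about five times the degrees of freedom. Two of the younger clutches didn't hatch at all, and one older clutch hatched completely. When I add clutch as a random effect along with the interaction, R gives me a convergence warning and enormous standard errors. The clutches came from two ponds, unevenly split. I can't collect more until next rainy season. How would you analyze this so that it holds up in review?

I would fit a beta-binomial model with age and playback as main effects, using one row per clutch. Embryos within a clutch don't respond independently, so your effective replication is nearer 14 than several hundred, and the tiny p-values are overconfident.

In glmmTMB, use cbind(hatched, unhatched) ~ age + playback with family = betabinomial. The enormous standard errors probably reflect separation or too few clutches per combination. Tabulate age by playback and look for an empty cell or one containing only the two nonhatching clutches.

- Keep the all-or-none clutches, since they are real responses.
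- Drop the interaction and say that the design cannot estimate it reliably. If it was your main hypothesis, fit it in brms with weakly informative priors, such as normal(0, 1.5) on the coefficients, and expect wide intervals.
- Add pond as a fixed effect in a sensitivity check, since two levels cannot support a random effect. If pond largely coincides with a treatment, acknowledge the confounding.
- Cross-check with a quasibinomial GLM and F tests, which is also your fallback if convergence fails. Expect standard errors a little over twice the original ones.

For the paper, plot all 14 clutch proportions, report predicted hatching with 95% intervals, and disclose the models you tried. An effect that holds across these checks should be defensible without another season.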